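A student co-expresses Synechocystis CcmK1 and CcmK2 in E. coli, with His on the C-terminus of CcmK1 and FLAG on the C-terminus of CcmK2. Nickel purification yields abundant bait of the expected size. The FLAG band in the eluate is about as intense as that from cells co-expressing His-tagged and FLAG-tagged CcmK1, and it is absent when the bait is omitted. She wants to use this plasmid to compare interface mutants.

Question 1: When does tagging both C-termini mislead?

It misleads when the tags compromise the bait or weaken the partner signal. Synechocystis CcmK3 and CcmK4 have this problem, so they are better tested with His on CcmK4's N-terminus and FLAG on CcmK3's C-terminus.

Question 2: Does that apply here?

It does not. CcmK1 and CcmK2 tolerate this layout, her bait is intact, and her signal matches the homo-oligomer control.

Question 3: What should she do next?

She should make the mutants in her existing plasmid and compare them with wild type, checking bait recovery each time.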